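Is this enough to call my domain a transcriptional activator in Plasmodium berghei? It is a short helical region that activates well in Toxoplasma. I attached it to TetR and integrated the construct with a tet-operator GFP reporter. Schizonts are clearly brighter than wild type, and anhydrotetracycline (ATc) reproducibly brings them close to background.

Calling it an activator now could credit your domain with TetR's work. TetR alone can drive this kind of reporter in P. berghei, and ATc removes that signal too, whatever the domain does in Toxoplasma.

Compare single-copy fusion and TetR-only lines matched for locus, promoters, reporter, stage and protein level. Using untreated means, calculate (fusion − wild type) / (TetR-only − wild type), or fusion minus TetR-only if the denominator is tiny. Claim activity only for a significant excess across independent experiments. Until then, your domain's contribution is undetermined.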